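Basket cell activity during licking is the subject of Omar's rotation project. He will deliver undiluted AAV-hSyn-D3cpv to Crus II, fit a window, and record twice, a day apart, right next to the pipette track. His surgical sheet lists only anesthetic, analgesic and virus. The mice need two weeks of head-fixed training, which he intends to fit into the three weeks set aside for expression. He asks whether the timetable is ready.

Cerebellar interneurons labeled this way glow within four days and often start dying around day 6.

**Can Omar wait three weeks?** No. Even mannitol pretreatment only stretches their usable life to roughly twelve days.

**When should he record?** Without mannitol, count back from day 5. Subtracting his one-day gap gives days 4 and 5, provided the mice have recovered.

**Where does training go?** It precedes injection, using a headplate implanted earlier. Because these timings are thinly supported, he should first follow pilot cells from day 3 and finish two to three days before blebbing begins.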